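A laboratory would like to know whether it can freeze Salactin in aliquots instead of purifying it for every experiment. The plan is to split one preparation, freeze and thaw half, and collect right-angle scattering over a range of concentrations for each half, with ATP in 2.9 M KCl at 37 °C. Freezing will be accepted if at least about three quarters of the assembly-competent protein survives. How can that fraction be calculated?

Let f be the fraction of protein able to assemble, and assume that damaged molecules simply take no part. At total concentration C, assembly begins when fC reaches the critical concentration Cc. The observed onset is therefore

T = Cc/f.

With both halves in the same solution, Cc cancels, giving

surviving fraction = f(thawed)/f(fresh) = T(fresh)/T(thawed).

Everything rests on seeing two onsets, and the planned buffer may show neither. Salactin that pellets perfectly well with ATP in 2.9 M KCl can produce no right-angle signal. A flat curve from thawed protein would thus be no evidence of damage. Adding PEG 8000 gives a measurable onset near the one found by pelleting without PEG, so collect the data as follows.

1. Bring both halves into ATP-free buffer with 2.9 M KCl. Determine each concentration by BCA assay, since this protein has no tryptophan.
2. Make closely spaced dilutions from about 0.3 to 4 µM, all containing 17.6% PEG 8000 and 3 mM MgATP.
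3. Prepare ADP controls for each half and protein-free blanks, matching the PEG and final KCl. These matter because aggregates from thawing, or salt crystals, could pass for polymer.
4. Keep the samples at 37 °C for three hours and record 90° scattering at 315 nm.
5. Subtract the blanks, extend each rising line back to the baseline to get T, and take the ratio.
6. Confirm the comparison by PEG-free pelleting, since the agreement between assays may not carry over to damaged protein. Use 2.5 mM MgATP, three hours at 37 °C, and a 30-minute spin at 436,000 × g at that temperature.

Compare like with like, because scattering onsets sit roughly 0.1 µM below pelleting onsets. If the fresh and thawed scattering onsets were 0.9 and 1.5 µM, the estimated survival would be 0.6, and freezing would fail.

Accept frozen aliquots if the controls stay flat and their apparent onset is no more than about 4/3 of the fresh value in each assay.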